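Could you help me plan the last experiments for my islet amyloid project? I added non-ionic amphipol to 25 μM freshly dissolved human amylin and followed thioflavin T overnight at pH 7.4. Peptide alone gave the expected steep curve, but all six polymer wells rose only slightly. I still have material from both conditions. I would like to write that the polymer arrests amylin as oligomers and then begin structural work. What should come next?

Look for fibrils in those wells before writing that. You added polymer to monomer, and with Aβ42 that order can yield abundant fibrils with hardly any fluorescence. The polymer may coat them and exclude dye. That mechanism is unproven and amylin may differ, but all six wells would share any such error.

Begin with negative-stain electron microscopy of both conditions at the same age. Dilute to about 15 μM, adsorb for one minute on glow-discharged carbon grids, and apply 0.75% uranyl formate. Survey several fields for fibrils and attached particles. Include polymer alone, since empty amphipol forms roughly 5 nm spheres that could pass for oligomers.

If fibrils are plentiful, your assay is under-reporting. Try forming oligomers in detergent first, adding amphipol, and removing the detergent with adsorbent beads. This can keep Aβ42 fibril-free, but image your product too, because success and failure both look dim.

If fibrils are absent, identify the soluble species by size exclusion chromatography plus NMR or limited proteolysis. For now, write only that the polymer reduced thioflavin T fluorescence.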